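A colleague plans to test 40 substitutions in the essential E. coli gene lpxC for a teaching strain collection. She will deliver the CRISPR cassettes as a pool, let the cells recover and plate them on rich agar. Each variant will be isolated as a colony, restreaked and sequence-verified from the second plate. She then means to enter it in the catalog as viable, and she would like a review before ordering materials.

Reads from a freshly recovered editing pool show that an edit is present, but some such edits in essential genes disappear as growth continues. Tolerance estimates from those reads therefore exceed later ones, by amounts that vary between libraries. For that kind of measurement, the default is to passage about 15 more generations and make calls at a shared endpoint.

Her plan starts with a pool, but each call will rest on a restreaked, verified colony. Forming a visible colony takes many rounds of division, and restreaking requires that growth a second time. The variant will already have shown the sustained growth that early pooled reads leave open. Adding a passaging experiment is unnecessary for her claim, and viable slow growers might be lost from a competing mixture.

She can carry out the work in the ordinary way.

1. She should plate the recovered cells thinly enough to obtain well-separated colonies.
2. She should restreak each candidate on the same medium and let single colonies form again, including the smaller ones.
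3. She should amplify the chromosomal locus from a colony on the second plate and confirm the substitution and any accompanying silent changes. A mixed sequence calls for another round of purification.
4. She should freeze a stock from that same verified colony and record the medium and temperature.
5. She should enter the strain as viable under those conditions, and list any design she does not obtain as not recovered, since it may simply have been missed during editing or picking.

The catalog entry will mean that the strain can keep growing under the stated conditions. It makes no claim about matching the parent's growth rate, and the teaching collection does not need one. I recommend approving the plan as written and cataloging each variant as viable as soon as its sequence is confirmed.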